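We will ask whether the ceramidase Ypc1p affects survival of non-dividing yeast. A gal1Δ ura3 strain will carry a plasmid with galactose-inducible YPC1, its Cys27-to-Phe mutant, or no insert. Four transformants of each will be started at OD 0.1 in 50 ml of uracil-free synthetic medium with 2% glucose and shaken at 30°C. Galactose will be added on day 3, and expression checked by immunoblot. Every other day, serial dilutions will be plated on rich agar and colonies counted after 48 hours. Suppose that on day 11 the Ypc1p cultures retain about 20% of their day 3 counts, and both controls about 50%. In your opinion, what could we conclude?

Your comparison depends on the cultures staying non-dividing, so the galactose deserves a look. If it fed them, the counts would mix regrowth with survival, and this need not cancel, since healthy controls might regrow more than stressed cells. However, your strain lacks Gal1p, the galactokinase needed for the first committed step in using galactose. It can still sense the sugar through Gal3p and induce the promoter once glucose is exhausted, but cannot grow on it or accumulate appreciable galactose-1-phosphate. There is no realistic route here to the extra growth needed for a 2.5-fold gap.

The Ypc1p cultures also differ from empty vector in having to make an abundant membrane protein while starved, which could be harmful in itself. The Cys27-to-Phe mutant carries that burden too, yet survives like empty vector. Provided your immunoblot shows broadly similar amounts of the two proteins, burden is a poor explanation.

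Finally, dividing by day 3 counts cancels initial differences in plating efficiency, but not a recovery delay acquired after induction. Ypc1p survivors might simply form colonies more slowly. To explain the whole result, though, about 60% of them would have to remain invisible at 48 hours while the controls were fully counted. Glucose in standard rich agar shuts off the promoter, and such a large delay would probably show as many pinpoint colonies. Keeping the plates another two days would settle it, but I would expect little change.

You could reasonably conclude that overexpressing Ypc1p shortens the chronological survival of non-dividing yeast, leaving about 40% of control colony-forming survival on day 11. The effect requires Cys27 and so most likely depends on the enzyme's activity. The experiment does not identify the lipid responsible or show that Ypc1p limits survival at its normal level.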